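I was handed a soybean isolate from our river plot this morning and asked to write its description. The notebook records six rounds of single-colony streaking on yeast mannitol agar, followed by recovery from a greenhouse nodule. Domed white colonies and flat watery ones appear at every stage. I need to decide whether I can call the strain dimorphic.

I cannot yet, because two tightly associated organisms could have travelled together through every streak and the nodule. I need colonies founded by separated cells.

I will vortex one colony at full speed for five minutes in buffer containing sodium deoxycholate. Lacking an established dose, I will try a dilute series against buffer alone, making sure both types survive. After dilution plating and at least a week's growth, I will subculture and fingerprint each type. If they breed true and differ genetically, I have two strains. Meanwhile, I will record purity as unresolved.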